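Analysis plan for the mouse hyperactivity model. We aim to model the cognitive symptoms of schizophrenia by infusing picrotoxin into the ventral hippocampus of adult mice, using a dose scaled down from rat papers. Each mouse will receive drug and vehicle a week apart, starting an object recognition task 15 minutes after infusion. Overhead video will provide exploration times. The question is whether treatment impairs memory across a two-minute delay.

A lower score alone will not establish memory loss. In rats, nominally subconvulsive ventral doses can cause seizure signs in most animals and reduce sampling without added stress. Evidence is inconsistent across laboratories and may not transfer to mice, so we will pilot the dose and reduce it if signs appear.

An observer will record shakes, facial twitches, wild running, clonic movements and loss of posture from infusion onward, and we will report these for all mice. Nonconvulsive seizures will remain possible without electrophysiology. Convulsions or exploration below 5 seconds in either phase will trigger exclusion.

We will compare treatments on sample exploration, line crossings and the index (novel − familiar)/(novel + familiar). Raw times will be tested for a treatment-by-object interaction, then object by object. We will also plot each deficit against milder signs.

Counterbalanced muscimol sessions will test hippocampal dependence, which a brief delay does not rule out.

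We will favor a memory interpretation only if the deficit survives without signs or reduced sampling. Otherwise, we will report impaired novelty preference with those confounds.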